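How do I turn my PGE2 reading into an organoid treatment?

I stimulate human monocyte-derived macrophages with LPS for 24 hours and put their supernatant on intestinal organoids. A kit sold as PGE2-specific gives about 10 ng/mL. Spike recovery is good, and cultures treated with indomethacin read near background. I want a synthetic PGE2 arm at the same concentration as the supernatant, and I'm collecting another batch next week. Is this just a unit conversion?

The conversion is 2.84 nM per ng/mL, but first find out whether that 10 ng/mL is all PGE2. Even kits labeled specific can overread in activated macrophage supernatants. The likely, though unproven, reason is recognition of other cyclooxygenase products. Your controls would pass either way: added PGE2 can be recovered normally on top of a cross-reacting background, and indomethacin shuts down the whole family of lipids.

Send next week's batch for LC-MS/MS with an isotope-labeled standard, and dose from that result.

1. At harvest, remove the cells and immediately snap-freeze two sets of aliquots, one for each assay.
2. Spike 3 ng PGE2-d4 into every 1 mL mass spectrometry sample. It must go in ahead of extraction to track what gets lost.
3. Perform three extractions, starting with acidified isopropanol/hexane, then hexane, then chloroform/methanol. Evaporate the combined organic layers and reconstitute in 100 µL methanol.
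4. Inject onto C18 and record m/z 351.2→271.1 (PGE2) and 355.2→275.1 (PGE2-d4) in negative mode. The first transition also detects PGD2, so verify their separation with authentic compounds.
5. Reject peaks with fewer than seven points or a signal-to-noise ratio below five.
6. Use a calibration curve from that batch to translate PGE2/PGE2-d4 area ratios into nanograms. Divide by the supernatant volume you extracted and convert to nM.
7. Confirm that medium blanks are clean and known PGE2 spikes give the expected amounts.

The overestimate hasn't appeared in every lab, so test for it by dividing the kit's result by the mass spectrometry result for each pair. If you get roughly one, the kit is reasonable in this system. Recheck whenever you change cell type or treatment, since the lipid mixture can shift.

If no facility can help, describe your measurement as immunoreactive prostaglandins and take 28 nM as a probable upper estimate. Try approximately 28, 9, 3, 1 and 0.3 nM on the organoids, and present it as a titration with no claim of matching the supernatant.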